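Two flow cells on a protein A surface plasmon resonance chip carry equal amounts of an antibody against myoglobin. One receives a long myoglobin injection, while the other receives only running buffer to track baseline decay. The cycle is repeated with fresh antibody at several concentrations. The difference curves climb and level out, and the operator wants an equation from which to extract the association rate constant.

The instrument senses all bound protein, so the equation must account for antibody too. Some antibodies leave protein A faster when occupied by antigen. Evidence for this is limited and comes from interferometry, but this chip relies on the same attachment.

1. Call the captured antibody signal L and the buffer cell's decline D(t). That cell reads L − D(t).
2. At concentration C, approximate the progress of binding by α = 1 − exp(−(kon·C + koff)t).
3. Unoccupied antibody behaves like the reference and contributes (1 − α)[L − D(t)].
4. Complexes depart at their own rate, kloss, and contribute roughly α[Rm + L·exp(−kloss·t)], where Rm is the binding amplitude without loss.
5. Add those contributions and subtract the buffer cell:

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)].

The usual expression, αRm, survives only if occupied and unoccupied antibody depart equally fast. Otherwise, faster release shrinks the bracket while α grows, producing a low, early plateau and probably an inflated observed rate. A perfectly flat reference just sets D to zero and leaves the loss intact.

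Fitting this approximation depends on starting values, so reserve it for comparisons, with koff fixed from a covalent surface. Getting a reliable kon takes an experiment.

Capture equal amounts of antibody and expose them to the top myoglobin concentration, an unrelated protein, and buffer. Also pass myoglobin over an unrelated antibody. Extend contact well past the plateau, toward two hours if injection volume allows. A raw response that declines faster than the reference only with the matching pair indicates release. Crossing below the reference is strong evidence, but is not required.

If release appears, amine-couple the antibody and measure kon there. If it does not, ordinary subtraction is reasonable, but confirm that a covalent surface reproduces the shapes and constants from these long injections.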